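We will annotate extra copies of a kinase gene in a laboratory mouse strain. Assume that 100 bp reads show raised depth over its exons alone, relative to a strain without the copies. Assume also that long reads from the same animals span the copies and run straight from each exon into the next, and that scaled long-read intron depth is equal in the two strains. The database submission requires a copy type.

The usual approach reads exon-only excess as retrocopies, and its flaw is that intron-containing duplicates can produce the same pattern in short reads. That matters when short-read depth is the only evidence of structure. Here, long reads cross the copies themselves and show the exons joined directly, with no additional intron coverage in carriers. The usual interpretation therefore holds, and no further sequencing or alignment is needed. We will cite the spanning reads as support and submit the copies as retrocopies.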